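Living cells take their recent past into an assay, and uniform test conditions do not necessarily erase it. A colorectal cancer line that normally forms colonies in soft agar can form almost none after several days in reduced serum, even with full serum restored in the agar. The cause is unknown, but the general warning is that colony counts reflect preparation as well as cell number.

**Exercise**

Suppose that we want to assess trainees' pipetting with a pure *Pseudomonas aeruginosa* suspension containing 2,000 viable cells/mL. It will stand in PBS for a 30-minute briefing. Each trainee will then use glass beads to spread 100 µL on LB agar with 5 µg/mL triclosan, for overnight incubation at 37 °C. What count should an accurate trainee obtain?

**Solution**

Multiplication gives 200, but assumes that waiting without nourishment leaves no mark. The briefing in buffer corresponds to the days in reduced serum, and the triclosan plate to the soft agar. We should suspect a low count, for which a careful trainee would be blamed.

The analogy cannot supply the size. For this species, half an hour in PBS leaves cells viable but typically allows only about 20–75% to form colonies on this agar. Expect roughly 40–150 colonies. The mechanism is unknown, and recovery depends on strain and apparently on plating density, so that range is no basis for marking.

The match also has a useful limit: PBS alone does no measurable harm to the count, so changing either medium can solve the problem. Keep PBS and use Vogel–Bonner minimal agar without triclosan, or simply plain LB for this pure culture. If triclosan must stay, prepare the suspension entirely in cool LB just before plating. Confirm agreement with plain LB counts before setting 200 as the target.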